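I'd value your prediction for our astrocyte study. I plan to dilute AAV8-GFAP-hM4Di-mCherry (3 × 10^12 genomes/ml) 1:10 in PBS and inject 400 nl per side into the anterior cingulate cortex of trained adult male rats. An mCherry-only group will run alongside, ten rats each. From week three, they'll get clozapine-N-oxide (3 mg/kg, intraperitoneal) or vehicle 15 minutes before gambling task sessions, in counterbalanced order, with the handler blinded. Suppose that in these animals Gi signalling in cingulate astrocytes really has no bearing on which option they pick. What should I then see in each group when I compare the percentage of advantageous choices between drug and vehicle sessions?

The GFAP promoter directs hM4Di mainly to astrocytes, where the receptor does little until an agonist engages Gi signalling. Three weeks is a usual interval for expression, and dosing 15 minutes ahead should have the drug acting during the session. Each rat serves as its own control, so surgery and expression are common to its drug and vehicle sessions, while counterbalancing spreads any drift across both.

What I'd ask myself is whether some receptor could end up in neurons, since inhibiting cingulate neurons could alter choices even if astrocytes were irrelevant. That would need functional expression in enough neurons to disturb the circuit, and leak from this promoter is chiefly a problem at high vector loads. Your dilution gives 3 × 10^11 genomes/ml, so 400 nl delivers only 1.2 × 10^8 genomes per side. At that low dose I'd expect at most sparse, weak neuronal expression, which is very unlikely to shift behaviour.

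So, on your supposition, the hM4Di rats should make about the same percentage of advantageous choices on clozapine-N-oxide as on vehicle, and so should the mCherry rats. Individual animals will move up or down somewhat between sessions, but the mean paired difference should be near zero in both groups, with no group-by-treatment interaction beyond chance. Both groups should simply keep the preferences they learned in training.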